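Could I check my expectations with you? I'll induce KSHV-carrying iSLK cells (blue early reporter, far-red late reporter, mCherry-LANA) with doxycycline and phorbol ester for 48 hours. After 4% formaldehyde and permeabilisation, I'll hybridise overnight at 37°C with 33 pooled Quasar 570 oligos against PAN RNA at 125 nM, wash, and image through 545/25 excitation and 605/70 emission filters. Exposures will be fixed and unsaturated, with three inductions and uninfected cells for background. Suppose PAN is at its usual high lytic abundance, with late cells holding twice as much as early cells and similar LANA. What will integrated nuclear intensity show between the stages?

Those filters will also pick up mCherry-LANA, which survives fixation and is absent from your uninfected background. Could it flatten the difference? It would need to rival the probe signal. Lytic PAN reaches roughly hundreds of thousands of copies per cell, so even partial occupancy of 33 sites puts millions of dyes in a nucleus. LANA should contribute far fewer fluorophores, and 545 nm excites mCherry well off its peak. With similar LANA at both stages, that adds only a small shared offset, and your unsaturated exposures preserve proportionality. Late cells should show about twice the background-subtracted integrated nuclear intensity of early cells.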